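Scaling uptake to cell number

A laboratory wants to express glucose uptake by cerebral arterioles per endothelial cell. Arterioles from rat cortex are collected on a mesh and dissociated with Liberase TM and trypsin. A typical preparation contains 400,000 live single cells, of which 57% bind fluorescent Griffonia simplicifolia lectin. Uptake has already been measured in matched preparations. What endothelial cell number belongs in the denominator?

The telling detail is that the lectin was applied to a rat arteriolar digest. Although it marks endothelium in mouse brain, in this preparation it can label vascular smooth muscle and leave CD31-positive endothelium unstained. The 228,000 lectin-positive cells are therefore probably smooth muscle. Dividing by that number uses the wrong cells and could understate the ratio by about half or more.

The denominator requires another measurement. Stain an aliquot with lectin-FITC, anti-CD31-PE, a viability dye and anti-CD11b on a separate fluorophore. Then calculate:

Endothelial number = total live cells × fraction of live singlets that are CD31-positive and CD11b-negative.

Divide uptake by this number, remembering that the other cells in the vessel also take up glucose.

Laboratories have had mixed results with the lectin, so inspect its plot against CD31 in your own material. Two separate single-positive populations support the smooth muscle reading, whereas substantial double staining means the lectin alone cannot assign identity. Confirm by testing sorted lectin-positive cells for Acta2 and Myh11 enrichment.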